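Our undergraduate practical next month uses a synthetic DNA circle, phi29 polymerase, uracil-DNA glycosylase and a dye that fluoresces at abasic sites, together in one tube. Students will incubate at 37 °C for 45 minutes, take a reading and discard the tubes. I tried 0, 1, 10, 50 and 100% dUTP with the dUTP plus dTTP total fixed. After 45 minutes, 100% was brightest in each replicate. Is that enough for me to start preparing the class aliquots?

Yes, go ahead with 100% dUTP. The thing to check with this chemistry is whether the pilot stopped much earlier than the real reaction will. When amplification continues for several hours or overnight, high fractions can lose their lead after roughly 100 minutes, and fractions below about 2% can finish ahead. A short test then selects the wrong mix.

Your students read at 45 minutes, exactly when you compared the tubes. You have already measured the ranking that matters, and high fractions are expected to win within the first hour. Whatever the curves might do afterward has no bearing on the class. Dropping to 1% would only give the students a weaker signal, and an overnight titration would not change your decision.

Prepare the aliquots with the same circle, enzymes, dye and nucleotide concentrations that you tested. Give each bench a dUTP-free tube to subtract as background, and have students time the 45 minutes from adding the polymerase. Thaw and run one aliquot beforehand to make sure the reagents survived storage.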